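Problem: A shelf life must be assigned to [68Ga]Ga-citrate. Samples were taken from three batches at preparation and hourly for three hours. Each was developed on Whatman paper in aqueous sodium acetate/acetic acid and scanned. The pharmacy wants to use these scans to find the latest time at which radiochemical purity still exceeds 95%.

Action: Verify the assay before assigning an expiry. On paper in this buffer, free gallium can split between Rf 0.2 and 0.95, where it passes for product and inflates purity. Repeat the time course on iTLC-SG in acetate, which separates free gallium (Rf 0.1) from product (0.9). Base the expiry on the percentage of background- and decay-corrected counts above Rf 0.5. Measure colloid at the origin of a second iTLC-SG strip run in acid-citrate-dextrose. Laboratories' findings differ, so run generator eluate alone on both supports in acetate. A usable system shows nothing in the product region.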